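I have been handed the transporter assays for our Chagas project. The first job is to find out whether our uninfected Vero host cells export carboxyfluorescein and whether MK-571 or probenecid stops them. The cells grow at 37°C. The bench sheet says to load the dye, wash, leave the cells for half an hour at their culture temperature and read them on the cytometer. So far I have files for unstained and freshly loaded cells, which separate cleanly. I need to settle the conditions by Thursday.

Is there any reason to distrust the culture temperature? There would be with Trypanosoma cruzi epimastigotes. They grow at 27°C, where inhibited cells may barely separate from controls, probably because the controls export dye slowly. For them I would run the assay at 37°C with a 27°C arm beside it.

My flasks, though, contain only mammalian cells that already live at 37°C. Their growth temperature is the normal one for measuring mammalian transport, and an insect-temperature arm would answer nothing I have been asked. I will follow the bench sheet.

I will load at 37°C with inhibitor or vehicle and put an aliquot on ice to record the starting fluorescence. After washing, the rest gets 30 minutes in warm, dye-free medium with the same inhibitor, then goes on ice until acquisition. I will titrate both inhibitors with a viability stain, since parasite doses need not suit Vero cells.

My readout will be treated median fluorescence divided by vehicle median fluorescence. A ratio reproducibly above one, with similar loading and healthy cells, supports inhibitor-sensitive export without identifying the transporter.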